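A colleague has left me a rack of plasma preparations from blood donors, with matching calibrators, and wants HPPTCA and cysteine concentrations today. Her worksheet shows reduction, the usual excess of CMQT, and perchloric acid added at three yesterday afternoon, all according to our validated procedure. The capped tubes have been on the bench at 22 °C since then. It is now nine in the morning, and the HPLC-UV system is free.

I can run these now. HPPTCA reads low when it is injected soon after acidification, because residual CMQT needs about five hours at room temperature to finish labelling it. These tubes, calibrators included, have had eighteen hours with acid and reagent present. That puts them well onto the plateau, which lasts at least 48 hours, so neither further waiting nor fresh preparation would help. I will centrifuge them, inject the supernatants, measure peak heights at 355 nm and calculate both concentrations from her calibrators in the normal way.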